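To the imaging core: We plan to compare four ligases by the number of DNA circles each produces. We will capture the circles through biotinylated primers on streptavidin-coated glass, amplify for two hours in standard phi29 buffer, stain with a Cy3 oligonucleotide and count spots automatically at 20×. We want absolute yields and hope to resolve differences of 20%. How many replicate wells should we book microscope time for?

Reply: The number depends on how faithfully a spot represents a molecule, and your spots will be long, flexible chains grown against a surface. Such chains can end up sprawled instead of coiled, probably because they stick as they lengthen. Their light is then spread thinly and unevenly, so that software overlooks some and divides others.

Rolling circle products behave this way on streptavidin glass in standard buffer. On balance your yields would come out low, and extra wells would only give you a more precise estimate of the wrong number.

Before booking the full run, put 15% PEG 4000 into the amplification, which gives about one bright, round spot per captured circle. Each 50 µl needs 15 µl of 50% PEG, with 1× phi29 buffer, 0.25 mM dNTPs and 0.2 U/µl polymerase. Compaction oligonucleotides are much less effective. Only about half the circles will be captured, so for absolute yields, calibrate that loss by digital PCR of input and unbound circles. Then book a short pilot with the PEG mix, image at least three fields per well, and use the scatter between independent ligations to set your replicate number.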